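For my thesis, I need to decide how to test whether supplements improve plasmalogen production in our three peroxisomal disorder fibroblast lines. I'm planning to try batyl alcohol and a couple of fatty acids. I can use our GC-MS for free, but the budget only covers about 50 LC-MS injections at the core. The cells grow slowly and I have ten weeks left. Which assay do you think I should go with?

Go with GC-MS, and save the LC-MS for confirming your best result. Acidic methanolysis converts plasmalogen chains to dimethyl acetals (DMAs), giving an established measure of plasmalogen levels and showing fatty acid uptake in the same run.

I'd test the three lines and a healthy control with vehicle, 20 µM batyl alcohol and each fatty acid at 25 to 50 µM on BSA. Match the carriers, treat for about five days with fresh supplement every two, and aim for three independent replicates. Start expanding cells now, and check this week whether one six-well well gives enough signal from your most deficient line or you need a T25.

Report 16:0 DMA relative to methyl palmitate and 18:0 DMA relative to methyl stearate. Also quantify total DMAs per milligram of protein with an internal standard, because fatty acid supplements can shift those denominators, and batyl alcohol can raise 18:0 species at the expense of others.

Freeze part of every extract at -80 °C before methanolysis so you won't need to regrow cells. Book the core for around week seven: four lines, three conditions and three replicates take 36 injections, leaving room for blanks and QCs. LC-MS should only come first if your thesis hinges on individual species or the pilot can't detect DMAs even after treatment.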